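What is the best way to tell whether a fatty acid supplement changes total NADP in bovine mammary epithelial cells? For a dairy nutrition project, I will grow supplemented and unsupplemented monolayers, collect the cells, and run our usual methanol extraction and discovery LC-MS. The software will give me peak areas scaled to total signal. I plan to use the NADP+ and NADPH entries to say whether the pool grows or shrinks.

A quick reading of those entries could give you the wrong sign altogether. Untargeted workflows can show the NADP pool rising when it falls, despite good replicates and controls. The evidence is a single case in cultured cancer cells, so its frequency and its reach into mammary cells are unknown. So is its cause, with extraction, harvest, comparator and normalization all still possible. Check your system as follows.

1. Look over related metabolites. Nicotinamide riboside dropping while NADP seems to climb is a warning, but a reassuring pattern does not excuse you from remeasuring.

2. Set up new supplemented and unsupplemented monolayers. Five per group is workable. This is essential, because running leftover extract on a better method cannot reverse anything that happened while it was being made.

3. Obtain cell counts, and normalize both assays to cell number. Your total-signal scaling is a different basis of comparison.

4. Combine fast quenching, cold extraction and calibration. Wash the monolayers twice with PBS and use no trypsin. Quench on dry ice with acidified acetonitrile:methanol:water at 2:2:1, including 15N5-ADP as the internal standard.

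5. Neutralize promptly, since NADPH breaks down in acid. For every 22 volumes of extract, add 3 of 2 M ammonium bicarbonate to reach pH 8. Freeze-thaw and sonicate three times, then centrifuge, with extracts kept on ice.

6. Quantify NADP+ and NADPH individually by targeted LC-MS against calibration curves, and add them.

7. If the assays point opposite ways, trace [1,2-13C]glucose. This gives independent evidence about NADPH production by the pentose phosphate pathway, but does not measure the pool. Also spike both groups with each form at extraction, which tests recovery but misses changes during harvest.

When the assays agree, publish that direction. When they do not, publish the targeted result alongside the discrepancy. If unequal recovery could explain that result, claim neither a rise nor a fall.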